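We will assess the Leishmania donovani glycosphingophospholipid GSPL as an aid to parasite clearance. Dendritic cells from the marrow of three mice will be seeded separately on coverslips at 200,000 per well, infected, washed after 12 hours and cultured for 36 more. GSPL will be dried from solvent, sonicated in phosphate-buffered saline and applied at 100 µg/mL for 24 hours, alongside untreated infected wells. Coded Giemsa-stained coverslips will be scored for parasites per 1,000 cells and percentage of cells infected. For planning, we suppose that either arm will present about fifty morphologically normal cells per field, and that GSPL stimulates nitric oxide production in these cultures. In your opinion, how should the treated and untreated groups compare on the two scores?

By the time GSPL is added, 48 hours after infection began, internalised parasites should largely have become amastigotes. Treatment therefore acts on their survival and multiplication, with little opportunity to alter initial uptake. Nitric oxide is a major means by which mouse phagocytes kill Leishmania, and 24 hours is a reasonable interval for its induction and some clearance, although recently killed parasites may still stain.

One concern is that 100 µg/mL of sonicated lipid could kill or detach dendritic cells. Preferential loss of heavily infected cells would lower both scores without any parasite killing. A substantial false reduction would generally require noticeable cell loss or damage, however, and about fifty normal-looking cells per field in both arms argues against that.

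The untreated wells also lack a matched vehicle. Since the solvent is evaporated and the lipid is delivered in saline, a small addition is unlikely to affect parasite survival appreciably. Giving controls the same volume of saline would cover this.

The treated cultures should show both fewer parasites per 1,000 cells and a lower percentage of infected cells than untreated cultures from the same mouse. The parasite count will probably fall proportionally more, because a cell going from six amastigotes to two lowers that score while still counting as infected. Partial clearance is the likeliest result, and its size cannot be predicted from the information given. Reversal by a nitric oxide synthase inhibitor would establish how much of it depends on nitric oxide.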